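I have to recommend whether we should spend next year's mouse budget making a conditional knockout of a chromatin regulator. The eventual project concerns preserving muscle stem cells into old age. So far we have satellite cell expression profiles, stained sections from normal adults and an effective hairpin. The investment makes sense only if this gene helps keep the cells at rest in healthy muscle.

Above all, I'll test knockdown without injuring muscle, since injury itself activates satellite cells. Despite favoring dividing cells, concentrated RCAS can reach enough through repeated tail-vein injections.

Pax7-CreERT2;Rosa26-LSL-tva mice will receive three daily doses of mCherry/shRNA virus, beginning three days after tamoxifen. Three weeks on, labeled scrambled-control cells should be over 95% Pax7+ and under 5% MyoD+. If knockdown raises MyoD and labeled fibers per labeled cell, I'll recommend funding.

Because other groups' results vary, I'll verify how many Pax7+ cells we label before letting this decide the budget.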